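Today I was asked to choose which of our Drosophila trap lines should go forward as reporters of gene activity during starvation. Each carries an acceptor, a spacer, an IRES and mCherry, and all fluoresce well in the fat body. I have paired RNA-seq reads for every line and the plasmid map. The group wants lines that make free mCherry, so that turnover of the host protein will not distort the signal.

These reads come from messages in which a host donor has joined whichever cassette acceptor the spliceosome selected. That could be a cryptic site just before mCherry, with the spacer and IRES cut away. A bright line could then be making a fusion protein, so I need its real junction before I can shortlist it.

I will search both orientations for the beginning of the mCherry coding sequence, using a string absent from the fly genome and requiring an mCherry mate. Searching beside the designed acceptor would show me only transcripts that obey the map.

From each hit, I will trace upstream until the cassette match ends, clip the cassette portion and map what remains. I want a host donor joined just after a cassette AG, backed by flanking PCR showing a downstream insertion in the same orientation.

Wherever the IRES is lost, I must check whether the host exons supply an in-frame start codon, which would predict a fusion. Bypass is too sparsely documented to assume, and finding it would not exclude some functional IRES transcripts.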